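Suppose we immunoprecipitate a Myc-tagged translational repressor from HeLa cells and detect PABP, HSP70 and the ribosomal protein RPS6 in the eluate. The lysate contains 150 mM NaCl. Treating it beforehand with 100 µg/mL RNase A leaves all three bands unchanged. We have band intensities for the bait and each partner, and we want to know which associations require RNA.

Start with what produces a band. A partner reaches the beads through protein contacts or through RNA shared with the bait. In a simple model, let P and B be these contributions per unit of bait, and let f be the fraction of RNA bridges that digestion severs. The untreated signal is P + B, and the treated signal is P + B(1 − f). Their ratio is:

Retention = 1 − fB/(P + B).

Retention is therefore one if B is zero, but also if f is zero. Compact messenger ribonucleoprotein particles can resist this much RNase A at 150 mM NaCl, so unchanged bands fit either explanation. We need to raise f, which high salt during digestion can do, apparently by loosening the particle. Salt can also change P and B, so every concentration needs its own denominator. The procedure follows.

1. Pre-clear lysate made in 20 mM Tris pH 7.4, 150 mM NaCl, 1% Triton X-100 and protease inhibitors.
2. Prepare two tubes each at 150, 450 and 600 mM NaCl.
3. Give one of each pair 100 µg/mL RNase A and the other buffer.
4. Try 30 minutes at 25 °C. This is unvalidated, and salt affects the enzyme, so adjust it by measuring surviving RNA.
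5. Immunoprecipitate, wash identically and blot.
6. Calculate treated partner/bait over untreated partner/bait at each concentration, in about four independent experiments.

Favor the highest salt at which the untreated partner persists. Retention that falls only at high salt indicates a protected bridge, while low retention everywhere indicates an accessible one. If salt erases the denominator, try an intermediate concentration. Retention near one throughout suggests protein-mediated, though not necessarily direct, binding, especially if another partner is released. Check persistent PABP with RNase I, since RNase A cuts poly(A) poorly.

Compaction is an inference from limited evidence. To cross-check release, run sucrose gradients after low-salt and high-salt digestion and look for bait moving to lighter fractions.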